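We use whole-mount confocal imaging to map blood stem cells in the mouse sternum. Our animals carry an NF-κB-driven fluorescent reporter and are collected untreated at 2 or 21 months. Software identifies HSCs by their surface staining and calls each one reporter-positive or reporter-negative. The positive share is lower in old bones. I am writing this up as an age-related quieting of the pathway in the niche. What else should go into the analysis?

Start by establishing the direction of the change without the reporter. From fresh marrow at each age, pool lineage-negative Sca-1+ c-Kit+ (LSK) cells for phospho-p65 (Ser536), and examine HSCs for Il6 transcripts and surface IL-6R and TLR4. Your claim about basal activity should follow those measurements.

Your software acts just like a cytometer gate. It misses cells whose steady signaling is too faint to cross the threshold, and it ignores any activated cell that has differentiated and lost its HSC staining. When positives are rare, their share is approximately the rate of detectable activation divided by the sum of the fluorescence loss rate and the excess exit rate of activated cells. Old bones could therefore look quieter while signaling is higher.

Next, extend the scoring to multipotent progenitors from the same animals. If you lack imaging channels, use femoral marrow and flow cytometry, defining HSCs as CD150+ CD34− LSK and progenitors as CD34+ LSK. A relative shortage of positive HSCs that appears only with age would fit their selective departure.

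Then test whether old cells can still light up. Give one LSK aliquot LPS at 200 ng/ml with Pam3CSK4 at 1 µg/ml, leave its partner untreated, and image both after eight hours. Much poorer induction in old cells would suggest a silenced reporter or an impaired pathway.

Finally, sort live positive and negative HSCs from both ages. Grow 500 of each in methylcellulose for twelve days, transfer 5,000 cells to new plates, and count secondary colonies. Subtract the positive-to-negative colony ratio from one to obtain the replating deficit.

Keep the word "quieting" only if the endogenous measures decrease. If they increase, with induction intact and a greater deficit in old cells, report higher signaling with possible loss of activated HSCs. That explanation rests on indirect evidence from one reporter line, so confirming it in your bones would require lineage tracing.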